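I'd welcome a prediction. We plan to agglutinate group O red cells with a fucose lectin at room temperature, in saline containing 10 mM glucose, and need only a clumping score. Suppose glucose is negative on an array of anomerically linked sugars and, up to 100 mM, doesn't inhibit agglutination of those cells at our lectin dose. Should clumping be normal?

You would have two reassuring results, and such results can be wrong together when neither method looks in the right place. Calcium entry into neurons can escape two different drug tests read only in cell bodies, probably because it occurs on the branches. Similarly, glucose could occupy a separate lectin pocket, anomeric hydroxyl inward, unseen by either tethered sugars or competition. Anyone declaring it a non-binder could be badly mistaken.

That matters only when the question reaches beyond the sites holding the reporter. Your reporter is the red cell, and its clumping is all you need. Any hidden pocket would already have been exposed to glucose during the inhibition test, without preventing agglutination. Expect normal clumping at 10 mM, keep your saline recipe, and score the cells as usual.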